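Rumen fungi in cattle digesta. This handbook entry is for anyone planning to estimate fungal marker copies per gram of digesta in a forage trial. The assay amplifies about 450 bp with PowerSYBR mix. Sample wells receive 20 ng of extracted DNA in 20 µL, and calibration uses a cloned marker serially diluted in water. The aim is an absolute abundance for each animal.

The usual practice is to accept a run on its standard-curve slope, but this misses differences between standards and samples. With long PowerSYBR amplicons, DNA-poor standards amplify less efficiently than DNA-rich extracts, inflating sample counts. This is established for bacterial amoA, and we assume it applies to this marker too.

1. Check the primers against pUC19, because it will serve as carrier and must not amplify.
2. Add pUC19 to the complete master mix at 0.05 ng/µL final, or 1 ng per reaction. This largely closes the efficiency gap and reduces the overestimate. Going above 0.1 ng/µL causes artifactual efficiencies over 100%.
3. Fill standard, sample and blank wells from that batch, so that all share one recipe.
4. Fit curves in LinRegPCR without prior baseline subtraction, because per-well efficiencies reveal what the slope hides.
5. Expect standards and digesta to agree closely, and calculate copies per gram when they do. If they still differ, rerun with standards brought to 20 ng of total DNA per well.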